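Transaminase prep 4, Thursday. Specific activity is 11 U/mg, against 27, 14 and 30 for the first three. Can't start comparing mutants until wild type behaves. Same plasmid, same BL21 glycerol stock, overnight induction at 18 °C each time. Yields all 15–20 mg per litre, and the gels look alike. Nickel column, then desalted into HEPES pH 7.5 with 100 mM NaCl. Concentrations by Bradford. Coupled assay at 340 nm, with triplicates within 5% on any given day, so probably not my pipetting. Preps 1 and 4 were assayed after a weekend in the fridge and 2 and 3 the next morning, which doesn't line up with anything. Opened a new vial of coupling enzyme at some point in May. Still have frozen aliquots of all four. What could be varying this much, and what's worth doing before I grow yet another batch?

My best bet is variable PLP occupancy, since I add none and neither gels nor Bradford would reveal apoenzyme. Next is assay drift, including the coupling enzyme, which same-day triplicates would miss.

1. I'll thaw all four, repeat the Bradford and assay them together with fresh reagents, with and without an hour's preincubation in 100 µM PLP in the dark. Rescue of preps 2 and 4 means cofactor loss, while agreement without PLP implicates the earlier measurements.
2. I'll double the coupling enzyme, and keep raising it if the rate increases.
3. If the gap survives, I'll check for aggregates by gel filtration.

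If PLP works, I'll include 20–50 µM in purification, storage and assay buffers, especially for mutants, and run a frozen wild-type reference every assay day.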